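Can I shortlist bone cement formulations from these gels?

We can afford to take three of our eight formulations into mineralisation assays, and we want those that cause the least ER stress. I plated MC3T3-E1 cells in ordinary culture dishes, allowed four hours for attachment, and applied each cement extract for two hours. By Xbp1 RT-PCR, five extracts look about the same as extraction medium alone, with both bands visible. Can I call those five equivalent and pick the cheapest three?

Seed fresh cells at least 24 hours before adding the extracts, and rank the formulations from that run.

Your harvest fell six hours after plating, when the Xbp1 splicing caused by passaging itself peaks in MC3T3-E1 cells. It is substantial even in healthy cultures and returns to baseline by 24 hours. Against that background, a mildly stressful cement could look harmless. Your medium control reveals the background, but subtracting it assumes that the responses add, which may fail as splicing saturates.

Changing how you lift the cells won't rescue the schedule. EDTA alone gives similar splicing, because the response tracks spreading, and plastic without tissue culture treatment removes only about half of it.

Here is how I would run the repeat.

1. Plate the day before, sparsely enough to stay subconfluent through harvest. Expect about one doubling per day.
2. Give every condition the same surface and time since plating, and write both down. Cells that have stuck down have not necessarily recovered.
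3. Collect extract and medium control wells together. Include a positive control, such as 2 mM DTT for six hours.
4. Run PCR across the 26-nucleotide intron. Divide the spliced band intensity by the sum of the spliced and unspliced intensities, and report the control fraction with your fold changes.
5. Compare your controls with a subconfluent dish left alone for about 48 hours. If they show more splicing, extend the rest before trusting the ranking.

If you later seed directly onto cement, switch lines or want a shorter wait, check the timing yourself, as the evidence covers few conditions. Collect untreated cells at 3, 6, 9 and 24 hours and at your planned dosing time, in three independent experiments. Dose only once splicing has returned to the undisturbed level, bearing in mind that an early low value may come before the rise.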